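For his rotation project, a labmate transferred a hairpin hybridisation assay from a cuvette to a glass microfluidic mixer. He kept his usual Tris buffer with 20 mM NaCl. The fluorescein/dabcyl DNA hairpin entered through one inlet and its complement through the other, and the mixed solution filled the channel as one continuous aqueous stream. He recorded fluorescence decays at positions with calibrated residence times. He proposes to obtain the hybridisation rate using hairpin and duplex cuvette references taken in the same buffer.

His proposal is sound, and he can keep his buffer. Low salt becomes a concern when a labelled hairpin is enclosed in droplets in perfluorodecalin/perfluorooctanol. There, the decay can depart from its cuvette form, apparently through the oil–water interface, and 150 mM NaCl is the sensible starting point. His channel holds a single aqueous phase, so that interface does not exist. Adding salt could also change the hybridisation rate that he set out to measure.

He should scale each reference so that its amplitudes sum to one, fix both, and fit every decay to F = (1−α)F_start + αF_product, convolved with the response of the instrument used for the chip. Plotting the duplex fraction α against calibrated residence time then gives the progress curve for his rate fit. This treatment assumes that the hairpin's conformers interconvert quickly compared with the reaction.

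As with any continuous-flow measurement, he should use positions beyond the point of complete mixing and look over the residuals before reporting the rate, together with its buffer and temperature.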